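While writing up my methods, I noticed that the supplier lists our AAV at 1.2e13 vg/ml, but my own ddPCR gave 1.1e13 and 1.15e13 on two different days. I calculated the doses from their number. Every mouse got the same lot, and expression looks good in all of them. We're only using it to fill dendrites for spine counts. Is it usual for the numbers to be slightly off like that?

Yes, that's entirely usual, and your numbers agree very well. Your readings are about 8% and 4% below the supplier's, and differ from each other by about 4%, which is ordinary variation for the assay. AAV has to be diluted many thousandfold for ddPCR, so pipetting alone can account for a gap that size. Different labs can disagree by twofold on the same stock when their methods differ.

It has no bearing on your spine counts, either. Every mouse received the same lot, so any small error in the absolute titer applies equally to all groups. The virus only needs to fill the dendrites well enough for you to see the spines, and you've confirmed that expression is good. There's no need to recalculate the doses or titer it again.

In the methods, report the supplier's value, since that's what you used, and say where it came from. You could write, "All mice received the same lot of AAV, and doses were calculated from the supplier's stated titer of 1.2 × 10¹³ vg/ml." If you'd like to include your check, add, "Two independent in-house ddPCR measurements gave 1.10 × 10¹³ and 1.15 × 10¹³ vg/ml." Alongside the usual construct, serotype, supplier, dilution and injection details, that's all a reader needs.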